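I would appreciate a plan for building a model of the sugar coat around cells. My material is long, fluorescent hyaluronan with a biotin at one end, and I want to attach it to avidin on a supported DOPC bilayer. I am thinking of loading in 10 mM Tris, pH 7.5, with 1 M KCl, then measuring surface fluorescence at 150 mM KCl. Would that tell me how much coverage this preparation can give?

Compare loading salts first. With biotinylated actin at pH 7.5, avidin-coated bilayers become crowded within minutes at 50 mM KCl and remain nearly bare at 1 M. Hyaluronan is another large negative polymer, and if the effect carries over, you would badly underestimate its achievable coverage.

Load for ten minutes at 50 mM and at 1 M, pairing each chamber with one blocked with free biotin after coating. Wash each in its loading buffer and measure fluorescence. Retain 1 M if the sample is well covered and its control is dark. If only 50 mM achieves that, use it. Measure again after moving to 150 mM. Try neutravidin if the coat comes off or the controls are bright. If everything is dim, check your reagents before trying it.

The scientist replies, "Does anybody know why salt does that to actin?"

The mechanism isn't settled, although screening of the attraction between positive avidin and negative actin likely contributes. You can choose a buffer without resolving it, so set up the four chambers first.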